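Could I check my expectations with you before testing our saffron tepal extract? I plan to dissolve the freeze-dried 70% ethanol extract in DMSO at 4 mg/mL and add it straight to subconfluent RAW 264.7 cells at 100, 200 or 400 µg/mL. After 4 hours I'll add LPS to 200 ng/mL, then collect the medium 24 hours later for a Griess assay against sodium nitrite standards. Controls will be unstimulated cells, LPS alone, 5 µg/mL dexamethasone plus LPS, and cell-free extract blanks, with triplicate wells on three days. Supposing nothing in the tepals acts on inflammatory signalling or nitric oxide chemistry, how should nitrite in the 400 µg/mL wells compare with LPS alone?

Consider what the macrophages meet when you dose them. Getting 400 µg/mL from a 4 mg/mL stock is a tenfold dilution, so their medium becomes 10% DMSO, or about 1.4 M. Your lower doses bring 2.5% and 5%. RAW 264.7 cells are normally kept at around 0.1 to 0.5%, so this is far beyond a minor vehicle effect.

In the first minutes, the cells lose water and then swell again as DMSO enters and disturbs their membranes. They are at a concentration used for freezing cells, but at 37°C with nobody washing it out. By the time LPS arrives four hours later, many will be rounded, stressed or dying. To make nitrite, they must then signal through TLR4, transcribe and translate iNOS, and keep it running for many hours. Few will manage that over another day in the solvent, and DMSO dampens this response even at concentrations that cells survive.

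Your controls would not expose the cause. LPS alone and dexamethasone should behave normally, while the cell-free blanks only correct for the extract's colour and background reaction. That colour is worth subtracting, but it is a small matter beside losing the cells' response.

I would therefore expect nitrite at 400 µg/mL to be far below LPS alone, probably near the unstimulated or blank level, even with a completely inactive extract. The lower doses will probably fall too, giving a convincing but false anti-inflammatory dose response. Before running it, make a much stronger stock if solubility allows: 200 mg/mL gives 0.2% DMSO at your top dose. Otherwise, use a more aqueous vehicle or lower the top dose. Keep the solvent equal in all wells, include vehicle plus LPS, and measure viability in the same wells. An inactive, non-toxic extract should then match that vehicle control.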